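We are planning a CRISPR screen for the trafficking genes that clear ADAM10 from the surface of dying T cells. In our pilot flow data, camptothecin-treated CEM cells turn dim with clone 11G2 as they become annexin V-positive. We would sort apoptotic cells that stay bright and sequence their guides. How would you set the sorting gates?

Clone 11G2 can almost stop binding apoptotic T cells while their ADAM10-dependent shedding increases, probably because exposed phosphatidylserine tucks its epitope beside the membrane. Your pilot therefore does not establish clearance, and your screen might select genes controlling lipid exposure.

Before choosing gates, biotinylate the surfaces of equal numbers of sorted, intact live and apoptotic cells. Capture with streptavidin and compare mature ADAM10 by denaturing immunoblot. Proceed only if it really falls, and then sort using another extracellular epitope or tag, validated against that blot and knockout cells.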